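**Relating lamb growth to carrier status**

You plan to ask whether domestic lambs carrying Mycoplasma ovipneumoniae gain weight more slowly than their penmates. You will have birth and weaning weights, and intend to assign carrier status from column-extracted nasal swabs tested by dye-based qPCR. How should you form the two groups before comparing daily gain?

Sheep swab extracts can inhibit this kind of qPCR, and undiluted nasal DNA then misses most carriers. Those lambs land in your uninfected group and can blur a real growth difference. The inhibitor is unidentified.

**Remedy:** Swab the nasopharynx instead. Test 2 µl of each extract per 20 µl reaction, both undiluted and at 1:10 in PCR-grade water. Either well amplifying with the correct melt peak marks a carrier. Some will still be missed, so retest negative extracts by conventional 16S or nested rpoB PCR and sequence the products. Form your groups after that.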